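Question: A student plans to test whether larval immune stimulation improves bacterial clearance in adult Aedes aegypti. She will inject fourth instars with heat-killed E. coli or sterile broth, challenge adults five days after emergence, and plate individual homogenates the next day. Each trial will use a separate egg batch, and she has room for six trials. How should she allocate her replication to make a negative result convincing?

Model answer: Pseudoreplication is the familiar danger, but separate egg batches give her independent trials.

Replication cannot, however, rescue a treatment that expires before it is needed. If an effect depends on a stimulus staying in the body, a digestible version will give a negative result however often it is repeated. Her killed bacteria must act across pupation, so six concordant trials could lend confidence to a false general conclusion.

In Anopheles gambiae, heat-killed E. coli fails to protect across this transition, whereas live cells or undegradable beads cut adult loads by some 60–80%, probably because they persist. For Aedes this is only a suspicion, which her first trials should test.

She should devote at least three trials to comparing live E. coli, as the main treatment, with killed cells, 1 µm microspheres, broth and no injection, using ten or more adults per treatment and sex. Selective plates should admit only the challenge strain. If persistence matters, live cells and beads should protect while killed cells fail. A negative becomes persuasive only when those two lasting treatments also fail, with delivery verified.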